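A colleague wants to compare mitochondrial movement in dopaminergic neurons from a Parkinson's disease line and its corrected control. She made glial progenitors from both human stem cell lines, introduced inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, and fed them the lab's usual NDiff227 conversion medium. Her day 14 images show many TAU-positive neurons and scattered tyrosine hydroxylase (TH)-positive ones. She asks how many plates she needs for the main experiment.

She should change the medium before counting plates, because her recipe gives few TH neurons from glial progenitors. Start 2 µg/mL doxycycline the day after transduction and maintain it. On day 3, move to B27/Neurobasal with the usual growth factors, omitting CHIR99021, SMAD inhibitors and valproate. She can expect roughly tenfold higher TH efficiency, and so far fewer plates. Fibroblasts benefit from CHIR99021, but these progenitors do better without it. The evidence is limited, so she should pilot both media on both lines and plan from day 14 TH counts.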